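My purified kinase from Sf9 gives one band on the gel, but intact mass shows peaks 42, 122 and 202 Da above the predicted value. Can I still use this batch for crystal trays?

Yes, I'd set trays. The pattern fits N-terminal acetylation (+42 Da) with zero, one and two phosphates (+80 Da each), both common in Sf9. The acetyl group is harmless, but mixed phosphorylation can hinder crystallization, so hold back half the batch.

Treat a little of that with lambda phosphatase, at about 1:50 by mass with 1 to 2 mM MnCl2 overnight at 4 °C, avoiding phosphate, EDTA and phosphatase inhibitors. Collapse to the +42 peak confirms phosphorylation. If the protein stays soluble, treat the remainder, repeat size exclusion and screen it alongside.

If you need the phosphorylated form, separate the species with a shallow ion exchange gradient instead. Either way, include drops with a known inhibitor or Mg and AMP-PNP, which often help kinases crystallize.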